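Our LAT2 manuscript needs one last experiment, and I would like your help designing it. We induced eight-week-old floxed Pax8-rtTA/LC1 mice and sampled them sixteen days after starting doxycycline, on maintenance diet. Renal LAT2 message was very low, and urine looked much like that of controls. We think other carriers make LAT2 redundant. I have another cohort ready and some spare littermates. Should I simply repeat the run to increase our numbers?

More mice at day 16 would not establish redundancy, because their proximal tubules may still contain much of their LAT2. Stable membrane proteins there can survive their message by weeks.

Use the spare animals to track protein near weeks two, four and five. Blot cortex and medulla membranes individually, as pooling can conceal slow cortical clearance, and co-stain sections for B0AT1. Your target is about 90% cortical depletion, calculated as one minus the normalized knockout-to-control ratio.

Provisionally move the main collection to days 35–36. Treat age-matched knockouts and littermates with 2 mg/mL doxycycline in 2% sucrose from day 0 through day 10, then again over days 28–30. Introduce calorie-matched 18% and 40% casein feeds by day 28. A barely visible leak can become many times larger under protein loading. Acclimate the mice to metabolic cages over days 32–34, offering food for 16 hours from dark onset.

Assay all urinary amino acids, take plasma, and recheck protein in those kidneys. LAT2 may clear on a different timetable, so reserve a backup week.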